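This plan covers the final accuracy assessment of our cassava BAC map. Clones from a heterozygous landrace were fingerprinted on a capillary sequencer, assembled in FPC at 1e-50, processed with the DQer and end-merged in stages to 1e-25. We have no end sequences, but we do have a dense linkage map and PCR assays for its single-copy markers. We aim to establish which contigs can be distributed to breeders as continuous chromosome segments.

The customary check targets the least stringent merges and assumes that DQing settled everything earlier. However, the DQer only reassembles at stricter cutoffs. Unrelated regions sharing many bands can join at the outset and remain joined, often even at 1e-60, with their questionable (Q) clones still present.

We will therefore order contigs by Q count divided by clone count. Testing will start above roughly 20%, or twice our map's mean, disregarding tiny contigs with one Q. Contigs with known linkage conflicts will be added, Q-rich ones first.

For each candidate, we will assay mapped single-copy markers on several clones from every part. A chimera call will require at least two clones on one linkage group and two on another. Distant clusters within a group will also be investigated. A single disagreement will prompt clone removal or marker correction.

Confirmed chimeras that resist stricter rebuilding will be split according to the markers, and each piece rechecked. Q content will only set priority.

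Since results elsewhere are inconsistent, we will also assay late merges and random low-Q contigs, widening the search if they fail comparably often.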